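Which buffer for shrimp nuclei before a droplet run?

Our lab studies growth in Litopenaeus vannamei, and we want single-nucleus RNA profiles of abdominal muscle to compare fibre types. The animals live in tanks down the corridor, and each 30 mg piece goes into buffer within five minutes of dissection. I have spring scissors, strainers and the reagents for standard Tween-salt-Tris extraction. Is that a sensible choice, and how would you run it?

Yes, use the standard extraction. Tween becomes a problem with frozen hepatopancreas, where thawing the fragile tissue in buffer already releases the nuclei and leaves them exposed to detergent. Your muscle comes straight from the animal. Its nuclei are still enclosed in fibres that have never been frozen, so the detergent has its normal job of opening cell membranes.

1. Prepare a stock containing 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂.
2. Combine 2 mL of stock, 120 µL of 1% Tween-20, 20 µL of 2% BSA and 1.86 mL of nuclease-free water. This makes 4 mL of lysis buffer at 0.03% Tween.
3. For the wash, mix equal volumes of stock and water, and add RNase inhibitor to 40 U/mL.
4. Put the muscle into 1 mL of lysis buffer on ice and chop it for five to ten minutes, starting at the short end. Pipette gently to disperse it.
5. Run it through a 40 µm strainer and then a 20 µm strainer to catch fibre fragments.
6. Rinse the well and strainers with 1 mL of lysis buffer, then dilute with 3 mL of wash.
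7. Spin for five minutes at 500 g and 4°C. Resuspend in a small volume of wash, count, and dilute to your instrument's loading concentration.

Treat those numbers as starting values and look at a DAPI-stained practice preparation, as you would with any new tissue. If many nuclei remain inside fibres, chop for closer to ten minutes. If they are free but ragged, shorten the treatment, and if they swell, try the salts at full stock strength. Once you see smooth single nuclei with little debris, go ahead and load.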